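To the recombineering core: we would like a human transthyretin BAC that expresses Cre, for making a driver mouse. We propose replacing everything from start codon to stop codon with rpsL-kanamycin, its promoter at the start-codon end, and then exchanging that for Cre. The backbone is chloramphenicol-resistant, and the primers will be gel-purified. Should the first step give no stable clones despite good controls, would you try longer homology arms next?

We would first look at the placeholder, whose direction has been fixed as though nothing depended on it. A piece of DNA that is absent from the finished product still has to be carried through many cell divisions, and some arrangements may not last. Longer arms help the cassette get in, but would rebuild exactly the same intermediate, so you could spend another round and wrongly decide that the region resists editing.

At human transthyretin, an rpsL-kanamycin cassette pointing with the gene, as yours does, fails to give stable intermediates. The opposite orientation gives verifiable clones. The reason is unknown, and having its own promoter does not make the cassette indifferent to direction.

We therefore suggest reversing it from the outset. Join the upstream 50-base arm to the kanamycin end, and the downstream arm to the promoter end. We will prescreen both junctions by PCR, check positives by digestion and pulsed-field electrophoresis, and retransform to remove unmodified BAC. Cre will then go in facing the same way as the gene.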